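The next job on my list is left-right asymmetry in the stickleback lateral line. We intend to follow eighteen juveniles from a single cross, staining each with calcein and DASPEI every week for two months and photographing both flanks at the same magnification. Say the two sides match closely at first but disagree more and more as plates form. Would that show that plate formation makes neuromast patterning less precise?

I'd be treating scatter as biology, in subjects whose history of labelling lengthens as they develop. If repeated labelling starts to miss things, apparent variability can grow with no change in the animal's true pattern. Tidy early data wouldn't exclude that.

A neuromast missed on one flank would score as asymmetry, and the most heavily plated fish would also be the most often stained. Repeated DASPEI is said to make neuromast labelling unreliable in this species, for reasons still unknown. I could therefore credit plates with an artefact, and even a real association wouldn't prove cause.

I'll give the eighteen calcein alone, since weekly use works for about two months. For neuromasts I'll sample siblings from hatching to full plating. Each gets calcein, then 0.025% DASPEI for 15 minutes one or two days later, and is imaged once and retired. Reports from other labs are mixed, so I'll also restain a small group throughout. If repetition is harmless here, their counts and asymmetry should match those of once-stained siblings with the same plate count.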